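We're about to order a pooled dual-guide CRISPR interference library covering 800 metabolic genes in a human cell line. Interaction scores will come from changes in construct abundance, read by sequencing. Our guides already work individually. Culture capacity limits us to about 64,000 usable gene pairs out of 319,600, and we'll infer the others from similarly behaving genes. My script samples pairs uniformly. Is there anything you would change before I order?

Have the script sample genes to serve as common anchors, and pair each anchor with all 799 other genes.

Your inference depends on comparing genes across partners they both have. Uniform sampling at 20% coverage supplies only 800 × 0.2² = 32. That squared dependence is the likely reason anchors can do better when at least half the pairs are absent, whatever the readout.

Anchors cost m(800 − m) + m(m − 1)/2 pairs. Keeping 2,000 random pairs of non-anchors as a test set, you can afford 81 random anchors, using 61,479 pairs. Every comparison then rests on about 81 partners.

After sequencing, identify neighbors by Euclidean distance scaled for shared partner count. Regress each pair's score linearly on 35 measured values: each gene against five neighbors of the other, plus 25 neighbor-to-neighbor scores. Withhold the test set from all of this, then see how well predictions correlate with it.

The gain isn't guaranteed, as findings vary between groups. Before ordering, thin a dense CRISPR map to 20% several times with each scheme and see which recovers the hidden scores better.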